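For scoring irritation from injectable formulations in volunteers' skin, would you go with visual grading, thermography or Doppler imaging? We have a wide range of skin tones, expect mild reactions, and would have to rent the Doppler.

I'd rent the Doppler imager. Mild reactions across a wide range of skin tones are where it earns its cost.

1. Use Doppler as the primary measure, since it detects increased perfusion even when redness is hard to see and there is no itch or wheal. Ask for a near-infrared laser, around 780 to 830 nm, which melanin absorbs less than red light.
2. Keep blinded visual grading alongside it, scoring erythema and swelling from 0 to 4, with palpation and pain and itch ratings. Alone, it underestimates erythema in darker skin, so it mainly suits screening for obvious reactions.
3. Choose thermography if renting proves unaffordable or the injections are deep, as Doppler samples only about the top millimetre. It is largely unaffected by pigment, but slight warming is easily lost in environmental noise.

Acclimatise volunteers for 20 minutes at 22 to 24 °C. Randomise equal volumes of formulations, vehicle and saline across sites at least 4 cm apart, and analyse change from baseline against each person's controls. A reasonable starting schedule is baseline, 5 and 30 minutes, and 1, 2, 4 and 24 hours. Needle trauma and injected fluid contribute to early readings, so even intradermal saline can produce a few square centimetres of flare. This varies between labs, so check its size with a few pilot injections.

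Before committing, ask for a demonstration on your darkest and lightest skin tones, checking that the background threshold doesn't exclude dark skin. Then book visits close together to shorten the rental.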